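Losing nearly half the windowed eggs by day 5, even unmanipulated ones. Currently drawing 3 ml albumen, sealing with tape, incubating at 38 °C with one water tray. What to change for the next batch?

My best bet is drying, since one tray often isn't enough for windowed eggs. Add trays until a hygrometer reads 60 to 70%, keep windows to about 1.5 cm, and seal with stretchy tape pressed flat, checking daily for lifted edges.

Next likeliest is damage during windowing. Lay the eggs on their sides for a few hours, mark the top, and draw only 1.5 to 2 ml through the blunt end, angling an 18 gauge needle downward away from the yolk. Seal that hole too, and discard any egg that gives yellow albumen. Keep turning switched off afterward.

Infection comes third. Wipe shells with 70% ethanol, use sterile tools, and add a few drops of Ringer's with penicillin and streptomycin before sealing.

To tell these apart, run ten intact eggs, ten with albumen drawn only, and ten windowed. Deaths confined to windowed eggs with shrunken, stuck membranes mean drying, leaked yolk means needle damage, and cloudy or smelly contents mean infection. If intact eggs die too, check for 37.5 to 38 °C at egg height and use eggs stored under a week at about 15 °C, then try another supplier.

Count infertile eggs separately, and aim for at least 80% survival among the rest.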